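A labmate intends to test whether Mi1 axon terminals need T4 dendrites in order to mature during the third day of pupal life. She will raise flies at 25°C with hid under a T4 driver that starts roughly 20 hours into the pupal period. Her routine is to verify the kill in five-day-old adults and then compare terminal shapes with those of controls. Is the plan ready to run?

It needs a pupal measurement. With that onset, roughly half the T4 dendritic signal is still there at 72 hours, although adults show almost none. She should coexpress membrane GFP and, during day three, divide its mean by the mean neuropil counterstain in matched regions of ablated and same-age control brains. An independent label should confirm any loss. If much persists, she should measure an earlier driver and take whichever leaves least with layers and input targeting intact. Until T4 is largely gone on day three, normal terminals justify no conclusion.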